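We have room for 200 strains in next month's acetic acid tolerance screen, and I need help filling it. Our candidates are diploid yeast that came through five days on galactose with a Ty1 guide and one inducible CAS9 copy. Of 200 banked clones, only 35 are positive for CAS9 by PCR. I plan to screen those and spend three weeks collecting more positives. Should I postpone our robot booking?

Keep the booking and use all 200. Losing CAS9 is the usual way to survive that treatment, and the cutting probably causes the loss, so your negatives should carry useful variation too. Plan on roughly three alterations per strain, apart from aneuploidy. That estimate is thinly supported, so remove the guide plasmid and sequence several negatives now, looking for changes beyond the one that took out CAS9. If you need replacements, induce for two to four hours and switch to glucose. You should get similarly altered strains with far less killing.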